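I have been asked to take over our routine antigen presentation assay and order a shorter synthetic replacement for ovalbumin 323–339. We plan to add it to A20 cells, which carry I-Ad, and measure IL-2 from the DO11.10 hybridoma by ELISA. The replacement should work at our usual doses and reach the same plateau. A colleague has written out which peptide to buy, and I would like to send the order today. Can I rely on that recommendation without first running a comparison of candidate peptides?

The recommendation is residues 325–337, all native, with an amidated C-terminus. Yes, I can rely on it. That peptide keeps full activity with A20 cells and DO11.10, which is exactly my system.

Left to myself, I would have cut further. The nine-residue core is 329–337, so P1 is residue 329. Starting two residues earlier, at P-2, keeps the canonical backbone contacts and looks sufficient. But that peptide, 327–337, is about sevenfold less potent and gives up a third of the maximal IL-2 response. Raising the dose would not recover the lost plateau. Starting at 328 would leave me almost no activity.

Could I pad the short version? Glycines at 325 and 326 bring back the maximum, but potency stays three- to fourfold below that of the native flank. At least one of those native residues therefore supplies something beyond length. The flank might steady binding to I-Ad or protect against proteases. Neither explanation is proven, and my order depends on neither.

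I also notice that the recommended peptide contains a second binding register, 327–335. Whether it helps or competes is unsettled, but activity is full with it present, and my assay does not require a single register.

So these are my steps:

1. Count back four from P1, which gives 329 − 4 = 325.
2. Keep 325 through 328 native, including valine 327, the other register's first anchor.
3. Leave the core alone, since substitutions intended to improve anchoring can sharply reduce IL-2 from this hybridoma.
4. End at 337 and specify the amide.

A comparison would be needed if I wanted to go shorter, even to 326, or carry the design to another epitope or allele. I am doing neither. I will order amidated 325–337 today, with no preliminary comparison.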